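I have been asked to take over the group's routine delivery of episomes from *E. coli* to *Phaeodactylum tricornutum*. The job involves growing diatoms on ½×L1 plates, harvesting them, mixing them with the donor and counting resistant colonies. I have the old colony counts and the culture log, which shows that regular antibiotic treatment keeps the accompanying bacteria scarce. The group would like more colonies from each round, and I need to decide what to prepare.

The growth plates come first. Mineral medium seems sufficient for an alga, yet adding LB yields around twice the cells, and equal numbers of those cells yield around twice the exconjugants. Scarce resident bacteria do not cancel that benefit. I will include 50 mL LB per litre of ½×L1 agar, grow the diatoms for four days in the light at 18°C, inspect for bacterial overgrowth, and resuspend at 5 × 10⁸ cells/mL for mating. Since support comes from a single strain, I will run plain plates alongside once, matching cell densities.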